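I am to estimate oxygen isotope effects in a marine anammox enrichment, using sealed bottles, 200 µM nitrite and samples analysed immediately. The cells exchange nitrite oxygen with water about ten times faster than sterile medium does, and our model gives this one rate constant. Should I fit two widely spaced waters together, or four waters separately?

Most people would worry about nitrite changing in storage, but these samples won't be stored.

What bothers me is that a fast process gets a fixed mathematical form. When such a form is incomplete, the adjustable numbers make up the difference. Polymer films show this: ignore their sliding over a coating, and the extra speed passes convincingly for low viscosity. My isotope effects would probably soak up missed exchange, increasingly so in heavier water, and I would publish the error as enzymology.

So I'll use four waters, unlabelled, +25, +55 and +110‰, with three bottles each and every cell batch spread across them. Rapid exchange can make fitted effects slide with the label, including the combined term for new nitrate, and fitting two extremes together would bury the slide. I'll plot each bottle's estimates against water δ¹⁸O and pool only if they lie flat.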